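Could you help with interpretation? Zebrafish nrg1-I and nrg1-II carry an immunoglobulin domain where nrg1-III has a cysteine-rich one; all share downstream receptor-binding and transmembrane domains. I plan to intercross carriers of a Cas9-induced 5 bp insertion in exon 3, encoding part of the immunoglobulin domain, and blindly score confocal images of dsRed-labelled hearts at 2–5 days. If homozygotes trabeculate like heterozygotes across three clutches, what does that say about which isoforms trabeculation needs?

A 5 bp insertion shifts the reading frame. In transcripts containing exon 3, translation should stop before the receptor-binding and transmembrane domains, so neither nrg1-I nor nrg1-II should yield a working ligand. Type III does not use that exon and should be unaffected. Your homozygotes therefore test the loss of types I and II together, with type III still available.

Heterozygous siblings are a reasonable comparison, provided they show the usual ridges in the ventricle. Blind scoring of three clutches over days 2–5 covers the onset and early growth of trabeculae, and should reveal a failure or a substantial delay. The inference does depend on the frameshift removing function, and sequencing mutant cDNA would tell you whether any transcripts splice around it and restore the frame.

It is tempting to conclude by elimination that type III must be the essential isoform. That would follow only if trabeculation needed some form of Nrg1, which this cross does not test. Type III could be doing the job, the isoforms could substitute for one another, or another ligand, such as Nrg2a, could be activating the ErbB receptors. A lesion in the shared receptor-binding domain would test whether Nrg1 is needed at all.

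Your result would indicate that zygotic nrg1-I and nrg1-II are dispensable for trabeculation through day 5, while leaving open whether nrg1-III is required.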